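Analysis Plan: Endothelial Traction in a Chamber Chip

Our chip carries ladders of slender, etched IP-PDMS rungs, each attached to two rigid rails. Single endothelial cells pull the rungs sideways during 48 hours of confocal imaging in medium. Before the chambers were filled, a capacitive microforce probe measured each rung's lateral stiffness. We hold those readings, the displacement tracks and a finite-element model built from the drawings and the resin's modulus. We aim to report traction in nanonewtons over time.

Spare rungs will be probed again while submerged, using a liquid-compatible sensor. The slope of force against midspan rung displacement gives k, and traction follows from F = kδ.

Whichever instrument takes them, dry readings can inflate forces around sixfold, because wetting itself lowers stiffness. That ratio is unverified for ladders, so we will measure ours. We expect little further drift at 37°C and will check at 48 hours.

The simulation will supply neither stiffness nor correction factors, since wet beams can be three to eight times stiffer than tension-free models predict.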